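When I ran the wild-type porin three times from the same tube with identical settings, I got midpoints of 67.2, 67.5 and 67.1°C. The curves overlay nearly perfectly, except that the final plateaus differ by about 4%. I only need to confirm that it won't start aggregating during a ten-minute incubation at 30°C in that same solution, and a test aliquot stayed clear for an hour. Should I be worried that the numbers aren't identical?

No, that is good reproducibility. A spread of 0.4°C is normal for thermal scans, and a 4% difference in plateau is unremarkable because the final signal depends on how the aggregates happen to grow and settle.

Your incubation is about 37°C below the midpoint, and the test aliquot stayed clear for six times as long as you need. Record the midpoint as 67.3 ± 0.2°C (mean and standard deviation of three technical replicates) and go ahead with the incubation.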